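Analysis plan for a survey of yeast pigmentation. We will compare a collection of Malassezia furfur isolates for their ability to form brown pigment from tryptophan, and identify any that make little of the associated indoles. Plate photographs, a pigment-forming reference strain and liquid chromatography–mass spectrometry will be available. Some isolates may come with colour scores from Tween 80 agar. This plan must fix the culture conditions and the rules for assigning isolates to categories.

Medium. All comparisons will use peptone-free modified Dixon (mDixon) agar, containing 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Ordinary mDixon contains peptone and will not be substituted.

This choice matters most because Tween 80 agar can produce false low scores. At up to 0.5 mg/ml tryptophan, CBS14141 looks weak on it, while browning dose-dependently on peptone-free mDixon or minimal agar. CBS1878 browns on all three. A dark reference therefore will not be accepted as evidence that Tween 80 agar suits the collection.

Scoring. Each isolate will be plated with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan and incubated at 30 °C. On days 4 and 8, we will score browning of both colonies and agar against the same isolate's tryptophan-free plate, and note growth.

Existing scores. A pale isolate examined only on Tween 80 agar will be listed as unclassified. The share of isolates that this agar underestimates isn't established, so old scores will be checked individually. Equal inocula will go side by side onto Tween 80 agar (30 ml Tween 80 per litre) and peptone-free mDixon, with and without 0.5 mg/ml tryptophan. An isolate with tryptophan-dependent browning on mDixon that is still pale on Tween 80 agar at day 8 will be recorded as underestimated by the earlier screen.

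Indoles. Many indoles have no colour, and it is not established that browning ranks isolates by indole output. Pale isolates will therefore be grown in peptone-free mDixon broth with and without tryptophan, and the target compounds compared by liquid chromatography–mass spectrometry.

Reporting. Pigment categories will come from the mDixon plates, with the medium stated. We will assign the description "low indole producer" only where the chemical measurements support it, naming the compounds measured.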